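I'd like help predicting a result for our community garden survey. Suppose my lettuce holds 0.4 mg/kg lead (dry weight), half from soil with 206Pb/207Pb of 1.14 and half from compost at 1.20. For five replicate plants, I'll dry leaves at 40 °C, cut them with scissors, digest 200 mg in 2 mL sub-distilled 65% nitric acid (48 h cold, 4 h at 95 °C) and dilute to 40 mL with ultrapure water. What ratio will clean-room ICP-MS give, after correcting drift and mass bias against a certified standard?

You should get a 206Pb/207Pb ratio of about 1.17, with an analytical scatter of roughly a few thousandths on a quadrupole instrument.

The two sources supply equal amounts of lead and have nearly the same 207Pb abundance, so the mixture falls almost exactly midway between 1.14 and 1.20. Each 200 mg portion contains 80 ng of lead, giving 2 µg/L in 40 mL, which is enough for good counts on both isotopes.

With only 80 ng, could lead from the acid, vessels or scissors pull the ratio towards one source? Sub-distilled acid and clean handling should contribute roughly a few tenths of a nanogram or less. Even a full nanogram with a ratio as different as 1.10 would lower your result by less than 0.001, against a gap of 0.06 between the sources. That is too little to affect the interpretation.

Drying and digestion won't measurably fractionate lead, and your standard corrects the instrumental bias, so the five plants should average close to 1.17.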